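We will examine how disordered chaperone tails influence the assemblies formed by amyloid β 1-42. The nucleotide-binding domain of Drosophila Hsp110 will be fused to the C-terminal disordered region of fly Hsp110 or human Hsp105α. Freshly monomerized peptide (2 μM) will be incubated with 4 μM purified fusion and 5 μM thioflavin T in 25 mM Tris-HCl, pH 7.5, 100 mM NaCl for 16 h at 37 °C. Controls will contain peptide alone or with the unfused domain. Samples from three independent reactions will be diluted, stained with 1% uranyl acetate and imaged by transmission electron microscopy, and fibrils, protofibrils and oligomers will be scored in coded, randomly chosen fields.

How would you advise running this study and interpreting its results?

Let's start with what the microscope sees. Uranyl acetate outlines any protein particle, whatever its identity. Our 2 μM amyloid β is about 9 μg/ml, while 4 μM of a roughly 50 kDa fusion is about 200 μg/ml. Chaperone therefore outweighs peptide around twentyfold.

Single fusion molecules would give a fine background, but disordered tails can promote self-association, particularly over 16 hours at 37 °C. Clusters could look just like oligomers or short protofibrils. If only 5% of the fusion assembled, it would match the entire peptide mass, which is quite plausible.

Now imagine the tails do nothing to amyloid β. We could still see many round particles and a smaller proportion of fibrils, only in the fusion samples. The unfused domain cannot control for this because it lacks the tail, and coded scoring cannot identify a particle's composition. Thioflavin T helps track fibril formation, but cannot identify those particles either.

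So we should add each fusion and the unfused domain without peptide, with identical dye, incubation, dilution and staining. We should count each class per grid area and compare sizes, using blank-corrected thioflavin T and pelletable amyloid β to confirm any fibril loss. If the fusions alone form similar particles, subtraction will not suffice, since peptide could alter their assembly. We would then need anti-amyloid β immunogold labelling, or size separation with immunoblotting. Confirmed fibril loss would show that the tails inhibit fibril formation, but we should call the small particles amyloid β oligomers only once we know they contain the peptide.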